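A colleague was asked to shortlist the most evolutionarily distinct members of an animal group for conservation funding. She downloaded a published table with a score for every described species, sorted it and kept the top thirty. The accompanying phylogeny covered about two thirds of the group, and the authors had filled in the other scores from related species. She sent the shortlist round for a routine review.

The shortlist treats filled-in (imputed) scores as equivalent to tree-derived ones. Scores from an incomplete tree can hold up, whereas genus or family means tend to run about 40% high, and sharing relatives' scores runs a third to a half low. She should identify the method, place missing species within their genera or families on many dated trees, and rank by median recalculated distinctiveness. Otherwise, she needs independent evidence before admitting or rejecting an imputed species. Findings differ between labs, so she should compare old and new scores for her group.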